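A patch of leaf expressing the bacterial enzyme ThsA can die because of a mutation meant to keep that enzyme quiet. The change is supposed to stop its sensor detecting a signal, but the sensor possibly doubles as a brake, and the damaged enzyme consumes an essential metabolite unprompted.

Structural biologists meet something similar in the herpes protein gB. Prolines inserted to block its final shape leave it stuck halfway, probably because the straight helix that they disrupt also belongs to the starting shape. In each case, an edit aimed at one property reaches another. Now consider a scheduling problem.

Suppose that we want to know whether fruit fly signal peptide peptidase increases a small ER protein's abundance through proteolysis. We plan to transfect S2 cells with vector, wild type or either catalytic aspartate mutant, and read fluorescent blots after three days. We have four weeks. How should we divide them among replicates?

Before counting replicates, ask what we would be replicating. Like the sensor and the helix, these aspartates may serve twice. In mammalian SPPL2c, both help bind and protect a partner that is never cut. Here the surprise would be harder to spot than a dead leaf, because losing that protection looks exactly like dependence on proteolysis. We don't know that the fly enzyme behaves this way, but repetition cannot tell us.

Spend the first part of the month finding a PAL-motif mutant, with both aspartates intact, that expresses and localizes normally but leaves a known substrate uncut. Include it in, say, four independent transfections, and reserve lysate from each to measure binding. If it retains the increase, proteolysis isn't required. If every inactive mutant loses the increase but binds, favour proteolysis. If they all lose binding too, report the question as open.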